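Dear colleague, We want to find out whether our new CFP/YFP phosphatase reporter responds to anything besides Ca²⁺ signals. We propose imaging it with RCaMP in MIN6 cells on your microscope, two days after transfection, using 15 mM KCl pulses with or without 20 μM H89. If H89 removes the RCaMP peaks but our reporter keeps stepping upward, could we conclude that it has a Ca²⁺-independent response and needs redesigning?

You would be using one probe's silence to convict another, without knowing which is the more sensitive. When an input weakens, the less sensitive probe loses it first, and the other then seems to be responding to nothing.

RCaMP is your referee, and early versions need about 1 μM Ca²⁺ to reach half occupancy. A cellular enzyme may respond to rises that hardly move it. You could end up discarding a reporter for faithfully detecting real spikes.

So that result wouldn't justify a redesign. With H89 and these pulses, MIN6 cells can go on spiking while RCaMP shows nothing. Low affinity is the probable explanation, although direct interference by the drug hasn't been excluded.

Please send additional dishes in which YC-Nano50, with a Kd around 50 nM, accompanies RCaMP. It must replace your reporter, because both use CFP and YFP. I'll pulse both sets identically, with and without H89, which will go in before the first pulse and return with each wash. Once both indicators follow all the control pulses, I'll look for reversible YC-Nano50 rises that keep time with KCl and exceed those from plain buffer. If they survive H89, record that spikes persist in parallel cells, and that Ca²⁺ remains a possible driver of your reporter's steps.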